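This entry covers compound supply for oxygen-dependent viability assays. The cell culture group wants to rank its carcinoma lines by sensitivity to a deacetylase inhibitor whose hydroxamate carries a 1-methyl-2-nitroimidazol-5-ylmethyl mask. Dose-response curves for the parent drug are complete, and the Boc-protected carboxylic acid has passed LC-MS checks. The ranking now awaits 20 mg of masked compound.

The O-substituted hydroxylamine carrying this mask is unstable, so routine alkoxyamine coupling is a poor way to supply the assay.

1. Convert the protected acid to its hydroxamic acid with carbonyldiimidazole and hydroxylamine hydrochloride, bypassing that reagent.
2. Generate the anion with NaH in DMF at −5 °C. Runaway is possible, so use small, unheated batches.
3. Introduce the chloromethyl nitroimidazole and allow 18 hours at ambient temperature. Nitrogen protection permits roughly 70–85% O-alkylation, although new scaffolds need piloting.
4. Deprotect and purify by HPLC, because residual free drug would distort the ranking.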